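Chemical switches are meant to bring two chosen proteins together on command. One uses a plant hormone receptor redesigned to recognise a synthetic compound. Yet high doses of the original hormone still trigger it weakly, probably because the altered pocket keeps some affinity, so two supposedly independent switches interfere.

A pulse-chase experiment times protein transport by labelling briefly and then diluting the label away. In some trypanosome lines, labelling carries on after dilution, possibly from an internal reserve, and transport looks too slow. In both cases, a step trusted to end an activity only reduces it.

Exercise.

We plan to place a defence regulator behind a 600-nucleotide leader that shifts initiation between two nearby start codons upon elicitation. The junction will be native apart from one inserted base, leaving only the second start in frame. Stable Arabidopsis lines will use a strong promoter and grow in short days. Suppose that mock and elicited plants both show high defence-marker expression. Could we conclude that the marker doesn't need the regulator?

Solution. That conclusion treats a small edit as a guarantee of absence, although a remainder can be enough to drive a sensitive response. The inserted base corresponds to the redesigned pocket or the dilution. It spoils the product of the first start, but does nothing about ribosomes that scan past it, the probable source of resting expression. Mock plants will contain some regulator, so the marker could falsely appear independent of it.

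Rebuild before concluding anything. Keep the whole leader, give the first start a strong Kozak context (adenine-rich, with a purine at −3), and add about 15 nucleotides between the starts, along with the frameshift. The intervening length must not be divisible by three. Neither addition suffices alone, and induction survives both, though this is known for only one leader. Then immunoblot mock and elicited plants beside untransformed ones, and repeat the marker assay in lines with no detectable resting payload.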